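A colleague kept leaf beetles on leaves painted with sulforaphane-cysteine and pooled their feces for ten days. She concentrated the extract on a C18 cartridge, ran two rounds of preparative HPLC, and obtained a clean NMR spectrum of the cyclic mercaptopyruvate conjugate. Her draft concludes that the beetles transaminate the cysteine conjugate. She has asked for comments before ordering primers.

The identification is sound, but transamination does not follow. Both purification methods allow a 4-amino analogue, which still carries cysteine's nitrogen, to convert spontaneously into her compound. She should inject fresh crude extract and seek [M−H]− 295.025 eluting before 296.009, then recheck after each cleanup step. Next she should feed the [¹³C₃,¹⁵N]cysteine conjugate, distinguishing the products by retention time because both should reach nominal m/z 299. Retained ¹⁵N would favor amino-group oxidation, although no enzyme is known and parallel transamination remains possible. Primers should await tests of oxygen and keto acid dependence.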